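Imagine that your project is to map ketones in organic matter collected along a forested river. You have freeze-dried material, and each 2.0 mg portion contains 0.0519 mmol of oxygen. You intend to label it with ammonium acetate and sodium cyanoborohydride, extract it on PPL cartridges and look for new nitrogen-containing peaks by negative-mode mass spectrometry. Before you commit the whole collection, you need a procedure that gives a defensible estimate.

A hasty run with extra reagent could make your river look poor in ketones, and then persuade you to add even more. In one river reference material, a fivefold excess over the recipe I'm about to give can roughly halve the nitrogen-containing signal. Nobody knows whether less product forms or less is recovered and detected. Your material is similar, so we check.

Start with 10 equivalents of ammonium acetate and 2 of cyanoborohydride per sample oxygen. Under argon, add 40.0 mg of the acetate in 1 mL of anhydrous methanol, wait 30 minutes, and add 6.52 mg of the reductant. Skip molecular sieves, which cost carbon recovery for little gain. React for 48 hours at room temperature. Evaporate the methanol, redissolve in 250 mL of pH 2 water and extract on a 1 g PPL cartridge. Use the hood, because acid can release hydrogen cyanide.

Now for the part that matters most. Just once, run duplicates at 0/0, 2/0.4, 10/2 and 50/10 equivalents, plus a 10/2 pair topped up to 50/10 immediately before workup. Record the pH before extraction. Compare nitrogen-containing signal and extracted nitrogen per carbon.

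To find products, search for gains of 1.0316 Da per ketone. Require the product-to-precursor intensity ratio to exceed that in reagent-free controls by a factor tuned on control replicates, about 1.5 to 1.8. This suppresses false positives but may miss real products. Reacting peaks shrink on average by about half at best, and the remainder may include unreacted ketones, so report lower bounds.

Then choose your dose. If 50/10 matches or beats 10/2, use the lowest dose giving the maximum. If both 50/10 and the topped-up pair drop, try pH correction or desalting, and retest. If only 50/10 drops, stay near 10/2, and extend to 168 hours when conversion matters more than carbon recovery.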